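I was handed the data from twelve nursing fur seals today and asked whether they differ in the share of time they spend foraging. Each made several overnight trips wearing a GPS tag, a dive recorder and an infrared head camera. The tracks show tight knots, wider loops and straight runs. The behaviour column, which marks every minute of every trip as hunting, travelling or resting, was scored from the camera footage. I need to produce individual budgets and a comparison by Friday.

Could those wider loops have been counted as travel? That happens when a pooled hidden Markov model infers behaviour from steps and turns with only one search state. Broad searchers then seem to forage less, and I would compare it with a model containing focused search, broad search and transit.

But these labels came from footage. A minute of hunting counts as hunting whatever the shape of the track, so there is no movement state to split. I will calculate the hunting share for each trip and compare the seals as usual, treating trips as repeated observations of each animal.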